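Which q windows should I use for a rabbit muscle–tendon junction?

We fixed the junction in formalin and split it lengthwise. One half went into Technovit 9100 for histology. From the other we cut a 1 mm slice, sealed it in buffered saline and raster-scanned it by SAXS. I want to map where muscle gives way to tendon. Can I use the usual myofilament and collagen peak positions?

Yes. Those positions fail when the scanned tissue has been embedded in Technovit 9100, where collagen peaks can vanish despite collagen's toughness, while the muscle peaks survive at about 1.4 times their native q. Only your histology half went into resin. The scanned slice saw formalin and saline, which leave both patterns near native.

Start the equatorial (1,0) and (1,1) fits near 0.17 and 0.30 nm⁻¹. Fit collagen's fifth and sixth meridional orders at q = 2πn/D, with D near 67 nm, and map the peak areas as usual.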